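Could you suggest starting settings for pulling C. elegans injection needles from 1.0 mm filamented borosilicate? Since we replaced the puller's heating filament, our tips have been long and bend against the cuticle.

The new filament is probably running hotter, so recalibrate the heat first. Assuming a Sutter P-97 or P-1000, run a ramp test with your glass, then try heat at the ramp value, pull 50, velocity 70, time 200 and pressure 500. Aim for a taper of roughly 5 to 7 mm, changing one setting at a time.

- If tips remain long, lower heat in steps of 5, then velocity in steps of 10.
- If they become stubby or blunt, go back a step.
- If pulls vary, check that the glass is centered and the filament matches the old one's shape and width. Wider filaments give longer tapers.

On a gravity puller, lower the heat gradually or use a two-stage pull. Slightly long needles can often be saved by breaking the tip back against a coverslip edge under oil.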